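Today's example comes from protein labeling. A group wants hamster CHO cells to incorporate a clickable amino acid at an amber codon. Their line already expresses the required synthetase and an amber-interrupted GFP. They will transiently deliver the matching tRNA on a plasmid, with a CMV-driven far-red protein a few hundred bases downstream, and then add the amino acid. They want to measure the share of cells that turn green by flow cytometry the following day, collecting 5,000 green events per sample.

Notice that the tRNA gene and the CMV promoter sit on one DNA molecule. One uses Pol III and the other Pol II, so you might expect them to ignore each other. Yet a strong Pol II neighbor can shrink the population showing tRNA activity severalfold, leaving fewer than one cell in fifty at 20 hours. Meanwhile, the marker fraction looks respectable and the few green cells shine about as brightly as ever. Our group could spend weeks adjusting the amino acid concentration without suspecting the vector.

The most useful thing they can do is give the tRNA its own plasmid and co-transfect the marker. They should read the whole map, because a mammalian drug resistance gene is also a Pol II cassette. Could they just turn the marker around? That is unlikely to work, because the loss occurs with the genes in tandem or facing each other. If one plasmid is essential, they should try a weaker promoter.

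Next comes a pilot with three arms: tRNA alone, the combined vector and the pair of plasmids. Copy numbers stay equal, and promoterless DNA makes up the mass. A marker-only sample gives background readthrough. A combined vector with its Pol II cassette disabled tells them whether activity or mere length is responsible.

They should sample at about 12 hours and again at harvest, since the gap can widen. Each time, they score green cells as a percentage of all live cells and treat brightness as a separate result.

Finally, they divide the events wanted by the product of positive fraction and recovery. Until the pilot is done, they should assume the combined vector gives a tenth as many positives as tRNA alone. At 1% positive and 50% recovery, 5,000 events require a million cells.

Our knowledge here rests on limited, short-term work in human cells, and the mechanism is unsettled. Their pilot will show how much applies to hamster cells.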